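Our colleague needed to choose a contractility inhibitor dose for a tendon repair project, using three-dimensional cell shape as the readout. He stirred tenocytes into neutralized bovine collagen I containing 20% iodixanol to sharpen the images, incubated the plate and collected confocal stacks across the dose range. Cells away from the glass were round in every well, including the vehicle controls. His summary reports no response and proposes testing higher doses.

Remake the cultures with iodixanol withheld until the collagen has solidified, before changing any dose. A few percent is enough to keep collagen from building fibrils until it is removed, so these cells probably had no network to spread against. Warm the new cultures at 37°C until they hold on tilting, usually within an hour. Then introduce isotonic iodixanol medium over two or three exchanges and retain it for imaging. This sequence still needs validation, so require lasting gels and viable, elongated control cells before interpreting the inhibitor's effect.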